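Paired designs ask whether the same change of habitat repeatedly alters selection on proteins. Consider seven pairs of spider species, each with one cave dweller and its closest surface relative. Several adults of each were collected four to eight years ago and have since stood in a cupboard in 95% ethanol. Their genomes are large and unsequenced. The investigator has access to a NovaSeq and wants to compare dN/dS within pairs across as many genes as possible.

A hasty assessment would put the yield of RNA sequencing at a few dozen genes, which could be a hundredfold too low. Spiders stored this way can provide thousands of shared single-copy genes, with BUSCO recovery near 90%. Dehydration probably slows RNA decay, and an assembler needs only overlapping pieces, whichever instrument reads them. Try RNA before returning to the caves. Capture would supply only baited loci, while genomic shotgun reads would be mostly noncoding and leave genes split across contigs.

Begin with a few animals, including the oldest, and retain vouchers because extraction is destructive. Blot one whole spider per species on filter paper and powder it in a tube over liquid nitrogen. Extract with 900 µl of TRIzol and 8 µl of glycogen carrier, scaling up for large bodies. Choose the best extracts from their full Bioanalyzer Pico traces, since a natural break in many arthropods' 28S rRNA distorts integrity scores.

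Synthesize and amplify cDNA by a low-input protocol and make Nextera XT libraries. Select 500–700 bp fragments by two-sided bead cleanup, and use a flow cell that supports 250 bp paired ends.

Assemble with Trinity or rnaSPAdes, run CD-HIT at 90% identity, and predict coding regions from the longest transcripts. Search curated arachnid OrthoDB groups with HaMStR at an E-value below 1e-20, and compare with de novo OMA groups. For the tree underlying the dN/dS contrasts, retain alignments of at least 200 amino acids with at most 50% missing data.

Remove prey and microbial transcripts, inspect 3′ bias, and subsample reads to judge depth. Count complete and fragmented BUSCOs separately, as the 90% expectation may include partial genes. The failure rate is unknown, so keep spares, and turn to DNA or fresh animals for species that fail repeatedly. These expectations are not established for 70% ethanol, formalin, decades of storage or expression measurements.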